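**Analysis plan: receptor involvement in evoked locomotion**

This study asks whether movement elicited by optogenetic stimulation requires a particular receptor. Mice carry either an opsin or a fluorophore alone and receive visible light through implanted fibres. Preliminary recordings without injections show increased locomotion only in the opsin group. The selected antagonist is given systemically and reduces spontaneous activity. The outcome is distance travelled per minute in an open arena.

**Design.** Both groups will receive both antagonist and vehicle. The drugged fluorophore condition is indispensable because the antagonist may change the response to light delivery itself. Any such increase would add to the opsin group's response and could make a blocked effect appear intact. Neither the preliminary recordings nor light-off periods can detect it.

Injection order will be counterbalanced, with a washout between sessions. Every session will follow the same off, on, off sequence, with light power and previous exposure matched.

**Response measure.** For each session, Δ will equal light-on minus baseline distance per minute. We will retain these units because suppressed baselines inflate percentage changes.

**Control analysis.** We will first compare Δ under antagonist and vehicle within fluorophore mice. Treatments will stay separate, since averaging them can conceal a response confined to one.

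**Main contrasts.** For each treatment, we will estimate S = mean Δ(opsin) − mean Δ(fluorophore), with a 95% confidence interval. Attenuation will be tested as S(antagonist) − S(vehicle), the group × drug × phase interaction. To respect pairing, we will calculate each mouse's antagonist-minus-vehicle difference in Δ and compare these between groups. Pilot variability in this quantity will determine sample size.

**Interpretation.** We will claim a surviving effect only if the interval for S(antagonist) lies above zero. A reliably negative interaction will indicate attenuation, and both findings together will indicate partial blockade. If both groups rise and the intervals are wide, dependence will be reported as unresolved. Should drugged controls be unavailable, any rise will be described as possibly nonspecific. Properly controlled drug-free comparisons will remain valid.

**Precautions.** We will shield fibre connections and check drift in drugged sessions with the laser off. Evidence for the artefact is restricted to one drug, dose and setup, and shielding is an untested remedy, so our own controls will determine its size here.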